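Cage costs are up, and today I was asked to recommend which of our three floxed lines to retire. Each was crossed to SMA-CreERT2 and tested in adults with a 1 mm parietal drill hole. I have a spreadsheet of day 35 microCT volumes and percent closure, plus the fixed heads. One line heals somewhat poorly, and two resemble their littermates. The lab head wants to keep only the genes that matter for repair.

Before I call two lines negative, I need to ask what a positive would look like. This Cre reaches the outer periosteum and advancing edge but few dural cells, and the dural side lays down some 60% of the new bone. Even a gene responsible for half the output at both targeted sites would cost just 0.4 × 0.5, or a fifth, of the total. Old bone in the scan shrinks that further. Cropping to the hole would throw away surface growth, so that is no cure.

I therefore need sections from all three lines. First I'll check labeling in injured reporters dosed exactly like our knockouts, and commit to the labeled sites as my deciding measurements. Then I'll decalcify, cut sagittally through each hole's center and stain with H&E. With the cement line as my boundary, I'll draw outer, edge and dural new bone separately, across a fixed flank of at least 0.5 mm.

I'll compare mouse averages with littermates at each site. Less outer or edge bone over a normal dural layer earns a line its cages. I'll recommend retirement only where the confidence intervals exclude a worthwhile loss at the targeted sites.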